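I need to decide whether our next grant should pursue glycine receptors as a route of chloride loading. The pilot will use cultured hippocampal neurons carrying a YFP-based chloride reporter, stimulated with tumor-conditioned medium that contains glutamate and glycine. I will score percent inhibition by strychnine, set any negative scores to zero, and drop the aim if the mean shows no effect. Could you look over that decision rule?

Keep the negative scores. In cultured hippocampal neurons, strychnine enlarges the sensor response to such medium, so your rule could turn extra chloride loading into "no effect." The evidence comes from one culture system, but treat an enlargement as potentially real.

Repeat the stimulation with and without strychnine in low external chloride, lowering it in the stimulus medium too. Investigate pH and optics if the enlargement remains. If it goes away, write the aim around why strychnine probably increases chloride loading, and use the signed scores as your pilot data.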